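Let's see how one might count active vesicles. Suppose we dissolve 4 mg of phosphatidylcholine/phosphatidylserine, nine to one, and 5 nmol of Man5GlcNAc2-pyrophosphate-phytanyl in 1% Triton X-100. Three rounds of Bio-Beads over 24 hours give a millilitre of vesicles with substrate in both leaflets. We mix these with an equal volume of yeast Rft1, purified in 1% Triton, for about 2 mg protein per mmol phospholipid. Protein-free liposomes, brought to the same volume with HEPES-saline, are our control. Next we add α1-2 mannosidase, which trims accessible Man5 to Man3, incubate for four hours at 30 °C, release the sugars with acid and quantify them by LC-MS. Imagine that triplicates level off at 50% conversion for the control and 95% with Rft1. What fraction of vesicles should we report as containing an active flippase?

We cannot report a fraction, because the Rft1 sample probably contains no sealed vesicles. It is tempting to calculate (95 − 50)/(100 − 50) = 90%, but that requires the inner leaflet to be hidden from the enzyme.

Could the detergent arriving with the protein breach the bilayer? A trace would not, but we added an equal volume of 1% Triton after the Bio-Bead treatment and never removed it. That leaves 0.5%, roughly 8 mM, against about 2.5 mM phospholipid. Three detergent molecules per lipid, far above Triton's critical micelle concentration of roughly 0.2 mM, will largely dissolve the vesicles. Mannosidase can then reach nearly all the substrate whether Rft1 is active or not. Our control received only saline, so it stayed sealed and stopped at 50%.

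We should add Rft1 before the Bio-Beads, give the control the same detergent-containing buffer, and confirm that both preparations retain a trapped soluble marker. Only then can we translate conversion above 50% into a fraction of active vesicles.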